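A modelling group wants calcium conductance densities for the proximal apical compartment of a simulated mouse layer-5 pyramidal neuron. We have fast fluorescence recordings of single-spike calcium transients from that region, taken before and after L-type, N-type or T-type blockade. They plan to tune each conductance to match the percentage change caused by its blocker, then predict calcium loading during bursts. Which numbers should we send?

Start from what generates the signal. Subtype i admits an amount Qᵢ(V), where V is the local spike waveform, so control fluorescence is proportional to ΣQᵢ(V). Fully and selectively blocking subtype k removes its term but may also change V to V′:

control − drug ∝ Qₖ(V) + Σ[Qᵢ(V) − Qᵢ(V′)],

where the sum covers the unblocked subtypes. Using 1 − drug/control as a share assumes that this sum vanishes.

In these dendrites it can be large. ML218 plus NNC 55-0396 lowers the spike, so a drop of about a third probably overstates T-type entry. N-type block reduces BK potassium channel activation and widens the spike, raising calcium by roughly a quarter. Read as a share, that would demand a negative conductance. We therefore need V for every drug.

1. Record calcium with 2 mM Cal-520FF at about 20 kHz. Fit ΔF/F with a product of sigmoids and differentiate to estimate the current's time course.
2. Measure voltage at the same location with identical drug delivery, in separate cells if needed. Load JPW1114 for 30 minutes, repatch without dye, image at 20 kHz, correct bleaching, and average about four trials. Millivolt calibration is unnecessary.
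3. Compare heights in around 8–10 cells. Align peaks, subtract control from drug, and compare differences at 0–0.5, 0.5–1 and 1–2.5 ms after the peak with prestimulus noise. Widening in the first window suggests tight BK coupling, whereas L-type or SK block acts later.
4. If calcium rises or widening is early, apply 1 μM iberiotoxin, then the blocker. Calculate 1 − (signal with both)/(signal with iberiotoxin). A sign reversal relative to the blocker alone supports coupling, while similar reductions suggest little BK distortion. This value applies to the broadened spike.
5. If the spike shrinks, report both reductions, leave the share unresolved, and try a chemically unrelated blocker.

Send reductions as approximate normal-spike shares only where block is selective and the spike is unchanged. Evidence is limited and mixed across labs, so verify these effects in the compartment being modelled.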